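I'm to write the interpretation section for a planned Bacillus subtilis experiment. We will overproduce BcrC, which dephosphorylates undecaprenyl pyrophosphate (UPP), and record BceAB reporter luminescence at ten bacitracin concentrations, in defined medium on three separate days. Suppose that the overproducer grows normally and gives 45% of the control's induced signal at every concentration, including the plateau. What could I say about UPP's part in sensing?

What catches my eye is the constant fraction. When an intervention multiplies a whole response by one factor, the system's output has shrunk, but the input needed for half of that output hasn't moved. Something affecting the response generally could do this. My two curves would overlap after scaling, so calling them evidence for UPP sensing would overreach. Ruling UPP out would too, since I wouldn't know how far its pool had fallen.

BcrC overproduction can roughly halve this signal nonspecifically in otherwise healthy cells. Its mechanism is unknown, and labs don't all agree, so I need to check. Severe target depletion could also lower a plateau, which makes other drugs the deciding test.

I'll write that this outcome alone is inconclusive, and add curves for mersacidin, which binds lipid II, and for nisin acting through PsdAB. Similar losses there would indicate a general effect. I'll also propose a complemented bcrC deletion experiment, since accumulating UPP may give a clearer result. Support for UPP would be a lower half-maximal bacitracin dose in the deletion, with unchanged curve shape and unaffected control responses.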